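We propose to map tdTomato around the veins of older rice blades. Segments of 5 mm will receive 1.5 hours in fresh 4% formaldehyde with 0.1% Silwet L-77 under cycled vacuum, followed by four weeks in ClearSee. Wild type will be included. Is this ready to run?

Comments. Older leaves raise fears of incomplete clearing, but four weeks allows for their age.

Short fixation precedes long extraction here, and insufficiently secured molecules can be lost that way, leaving positive cells looking negative. This requires a reporter that the fixation fails to protect. In rice blades, mClover3 needs scraping and three hours, and even overnight fixation fails mNeonGreen. Our protein is tdTomato, for which 1.5 hours is sufficient, so proceed unchanged.

1. Fix at room temperature, releasing and reapplying the vacuum five times initially and then every 15 minutes.
2. Wash twice in phosphate-buffered saline, for one minute each.
3. Clear with gentle agitation, replacing the solution every one to three days.
4. Image both genotypes at matched settings.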